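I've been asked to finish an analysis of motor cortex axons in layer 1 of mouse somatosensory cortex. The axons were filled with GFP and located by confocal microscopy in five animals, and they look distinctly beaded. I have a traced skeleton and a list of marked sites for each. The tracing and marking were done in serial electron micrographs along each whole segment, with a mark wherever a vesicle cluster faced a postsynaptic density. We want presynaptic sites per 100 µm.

The main thing is to establish what earned a mark, and here it was a synaptic specialization seen by electron microscopy anywhere along the segment. I can therefore divide count by length as usual.

I would have more to do if the marks were beads in the GFP image. A fill reports volume, so some beads have no synapse and some synapses have no bead. Such counts need multiplying by the fraction of beads that are synaptic and dividing by the fraction of sites detected. Labs get mixed values for those fractions, so anyone counting that way should check them on their own axons. In my files, a bulge holding only a mitochondrion never got a mark, and a synapse on a thin shaft did. Applying a correction would distort a direct count.

My plan is as follows.

1. I'll confirm the voxel dimensions and section thickness, so that the skeleton lengths come out in micrometres.
2. I'll do the routine proofreading, making sure that each skeleton follows one axon and that a site spanning several sections is entered once.
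3. I'll sum the path length L of each skeleton and count its presynaptic sites, N.
4. I'll calculate 100 × N / L for each axon. For each mouse, I'll do the same with its total count and total length.
5. I'll show all five animal values and their mean, and estimate uncertainty by resampling animals, since axons from one brain are not independent. With five mice, that interval will be rough.
6. I'll describe the pathway, layer, fixation and synapse criteria, and note that the lengths refer to processed tissue.

The result can go into the figure as presynaptic sites per 100 µm, with no further adjustment.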